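Test unlike things under one condition, and you handicap those that work best under another. Take the repair enzyme APE1. Its usual buffer lets it cut DNA where a base is missing, but hardly at all if a peptide is attached there. Lower the magnesium and pH and, for unexplained reasons, those sites slowly yield.

Or take herbicides tested on yeast that relies on a plant enzyme. One works better in strongly acidic medium and another nearer neutrality, probably partly because of uptake. Either medium alone undersells one of them.

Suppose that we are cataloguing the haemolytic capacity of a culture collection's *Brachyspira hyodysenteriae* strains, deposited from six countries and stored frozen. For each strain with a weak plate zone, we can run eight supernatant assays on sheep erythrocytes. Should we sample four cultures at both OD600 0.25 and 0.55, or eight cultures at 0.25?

The second design stakes every strain's description on one condition, with density standing where buffer and acidity stood before. We would gain precision, but a strain that performs later could be distributed for years under the wrong label.

And this species does have such strains, though we can't say why. They look weak on agar and at 0.25, then match the strong reference at about 0.55. So choose the two harvests, with strong and weak controls at each, and begin with strains outside the recognised weak lineage. Compare with the reference separately at each density, and catalogue a strain as weak only if it falls clearly short at both.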